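To measure how people correct their movements, researchers ask how much one attempt's error changes the next attempt. Early in a session, however, volunteers are still learning the apparatus. Their large, one-sided errors dominate the calculation and lower the estimated correction rate, so analysts isolate the later, settled trials.

Plant geneticists have a related difficulty with virus resistance. A gene can suppress yellowing while hardly touching leaf curl, and a single illness score then gives it little credit. In both fields, a component that doesn't show the effect has been allowed to outweigh one that does.

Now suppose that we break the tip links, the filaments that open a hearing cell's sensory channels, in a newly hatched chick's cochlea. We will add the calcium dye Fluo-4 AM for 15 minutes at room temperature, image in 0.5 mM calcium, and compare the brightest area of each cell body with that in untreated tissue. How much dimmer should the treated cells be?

Choosing by brightness assumes that all the light carries the same information. Wherever some of a signal is indifferent to the experiment, the measured change slides toward zero. In these cells the bright area tends to lie at the top, where glowing specks persist as stubbornly as curled leaves. The surrounding cell fluid does respond, but we would see little dimming, perhaps none, and might decide that calcium had held steady.

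The specks appear to be dye trapped in mitochondria and small vesicles. They outlast the loss of tip links, and brief loading at room temperature only reduces them. Like the movement analysts, we should select the informative stretch, although ours lies in space. Image the cell's full depth, view it from the side, and measure from halfway down to just inside the bottom, below the specks, treating both groups alike. That region loses about half its fluorescence.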